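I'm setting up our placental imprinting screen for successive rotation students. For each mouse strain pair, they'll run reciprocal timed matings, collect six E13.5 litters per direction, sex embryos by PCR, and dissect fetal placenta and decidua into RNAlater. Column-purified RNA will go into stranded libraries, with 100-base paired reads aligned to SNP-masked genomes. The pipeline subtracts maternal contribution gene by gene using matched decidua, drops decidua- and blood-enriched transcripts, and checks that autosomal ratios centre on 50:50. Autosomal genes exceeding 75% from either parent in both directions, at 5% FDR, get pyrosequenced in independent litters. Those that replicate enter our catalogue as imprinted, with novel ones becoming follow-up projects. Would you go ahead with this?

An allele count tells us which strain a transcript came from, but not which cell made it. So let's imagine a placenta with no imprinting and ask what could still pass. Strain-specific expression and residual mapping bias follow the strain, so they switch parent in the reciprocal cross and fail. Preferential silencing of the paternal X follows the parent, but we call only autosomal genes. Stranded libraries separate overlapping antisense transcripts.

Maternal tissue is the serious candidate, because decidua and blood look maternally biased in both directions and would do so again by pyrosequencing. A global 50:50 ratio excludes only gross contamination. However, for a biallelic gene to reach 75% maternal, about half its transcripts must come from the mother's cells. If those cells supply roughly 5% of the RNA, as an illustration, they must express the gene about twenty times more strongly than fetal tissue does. That is easily reached by a gene specific to one cell type, so would our references reveal every such gene? Dissection leaves behind the maternal cells most tightly attached to trophoblast, whereas the decidua sample averages the whole tissue. A gene expressed mainly in that border layer could look unremarkable in both decidua and blood. We would subtract too little, keep it through the filters, and replicate it in every litter. Raising the cutoff would not solve this, since a gene silent in fetal cells would read almost entirely maternal. I cannot say how many such genes there are, but mouse imprinting is well explored, so even a few could be a large share of our novel calls.

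I would run the screen and accept replicated paternal calls, which contamination cannot create. Novel maternal calls stay out of the catalogue, labelled as maternally biased tissue expression of unresolved origin. To promote one, we transfer embryos from both crosses into mothers of a third strain distinguishable at that gene, and require the bias to remain once the recipient's transcripts are accounted for.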